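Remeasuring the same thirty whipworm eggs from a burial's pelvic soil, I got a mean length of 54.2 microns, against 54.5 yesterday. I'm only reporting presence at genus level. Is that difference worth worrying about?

No. A difference of 0.3 microns is about half a percent, which is ordinary remeasurement variation from focusing and deciding where the egg ends. It's also well below one division on a typical eyepiece graticule at 400x, about 2.5 microns.

Both means are comfortably in the range expected for Trichuris, and a genus identification rests mainly on the barrel shape and two polar openings, so your conclusion is unaffected. There's no need for a third round.

Report Trichuris sp. as present. If you include the size, give it as about 54 microns for thirty eggs, with the range, and say whether the length includes the polar plugs, since that changes it far more than your two sessions differ.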